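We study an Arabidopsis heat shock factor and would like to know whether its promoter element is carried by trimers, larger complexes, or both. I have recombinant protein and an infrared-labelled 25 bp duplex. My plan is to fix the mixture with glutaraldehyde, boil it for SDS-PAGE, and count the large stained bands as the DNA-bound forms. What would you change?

Skip the boiling and image the DNA itself, because a large protein band need not contain any. Looking for probe in an SDS gel may seem pointless, given how poorly glutaraldehyde reacts with duplexes. Yet short duplexes do remain with gently fixed human or mouse p53 oligomers when the gel runs cold. Whether your plant factor does likewise needs a pilot.

Borrow the p53 conditions. Incubate up to 2.5 µg protein with up to 250 ng probe in 50 µl, for 5 minutes on ice and then 15 at 25°C. Fix for 20 minutes at 25°C with 5 µl fresh 0.25% glutaraldehyde. Fix three controls identically: duplex only, factor only, and duplex with a protein that does not bind it. Keeping SDS exposure uniform, run a 4–12% MOPS SDS gel at 150 V and 4°C for roughly 3.5 hours. Record the fluorescence, then stain.

Absent oligomers mean the fixation needs adjusting. Oligomers with more dye than the controls mean you can use this gel to assign DNA to assemblies. If their dye stays at control levels, move to a native gel shift.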